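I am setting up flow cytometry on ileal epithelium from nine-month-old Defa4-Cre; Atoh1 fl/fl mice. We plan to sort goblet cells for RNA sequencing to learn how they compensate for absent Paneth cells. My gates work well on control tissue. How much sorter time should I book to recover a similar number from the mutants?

Check that there are goblet cells to sort before booking. By nine months, this cross can lack small intestinal goblet and enteroendocrine cells along with Paneth cells, while the colon remains intact. Any survivors may be unrepresentative. Timing is poorly documented, so stain ileum at this age for MUC2, chromogranin A and lysozyme, and compare counts with littermates. Use the mutant's colon as a positive control for the first two. If loss is broad, study compensation in mice aged six to ten weeks, after confirming that only Paneth cells are missing.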